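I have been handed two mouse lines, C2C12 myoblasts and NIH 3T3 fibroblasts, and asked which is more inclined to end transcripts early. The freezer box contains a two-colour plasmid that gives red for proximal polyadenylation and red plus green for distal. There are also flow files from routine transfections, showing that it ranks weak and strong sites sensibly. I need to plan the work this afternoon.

Poly(A)-site choice on a transient plasmid can look alike in lines whose own genes are processed differently. Those old files therefore reassure me about ranking sites, but cannot validate my comparison. If I ran another quick transfection and saw no gap, I could not interpret it.

I need the reporter in chromosomes, where the endogenous difference has a better chance of showing. I'll use an inducible piggyBac version, plus a control stripped of its proximal site to account for translation. Insertion position could matter, so I want three independent mixed pools for each construct in each line.

Leftover plasmid would bring the problem back. I'll budget two weeks for selection and wait until my unselected, no-transposase dish stops lighting up with doxycycline. Then I'll induce everything for 48 hours, gate on red cells, and subtract each line's control from its median log2(RFP/GFP). Higher will mean more early ending.

I can't assume that such slim evidence carries over to these mouse cells, so I'll save RNA and check native isoforms, including intronic ones.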